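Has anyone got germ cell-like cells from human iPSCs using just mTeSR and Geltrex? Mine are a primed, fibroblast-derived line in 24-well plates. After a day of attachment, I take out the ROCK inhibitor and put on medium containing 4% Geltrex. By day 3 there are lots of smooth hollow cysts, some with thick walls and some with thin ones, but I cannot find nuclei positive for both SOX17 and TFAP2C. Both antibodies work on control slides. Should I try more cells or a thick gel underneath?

Neither is likely to help. The thing to change is the day of attachment: put the Geltrex on about two hours after seeding.

It feels natural to add matrix when you remove the ROCK inhibitor, but an overlay that late produces columnar epiblast-like cysts and squamous amniotic tissue, which are probably your thick and thin walls. An early overlay favours mixed cysts, where amnion-like cells emerge and prompt nearby cells to take on germ cell fate. Nobody has settled why the timing has this effect.

Start a clock when the cells go into the plate, and work like this:

1. Beforehand, treat the wells with 1% Geltrex at 37°C for an hour or more. Skip the gel bed.
2. At, say, 09:00, add 30,000 single cells/cm² in mTeSR with 10 µM Y-27632, and return the plate to 37°C.
3. At 11:00, carefully swap in mTeSR containing both 4% (v/v) Geltrex and 10 µM Y-27632. Mix it cold, and pipette against the wall because the cells are barely attached.
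4. At 09:00 tomorrow, feed with new Geltrex medium, now omitting Y-27632.
5. Repeat that feed each day, matrix included.

Spare wells should show ISL1-positive cells by 24 hours and SOX17-positive, ISL1-negative cells at around 36 hours. By day 3, roughly two thirds of colonies should look irregular, which is a good sign. Some mesoderm-like cells are normal.

Shape is only a hint, so add NANOG to your TFAP2C and SOX17 stain and report positive cells over total cells. A few percent is reasonable on day 3. Keep BMP, WNT and TGF-β/NODAL inhibitors out, apart from a negative control given 500 nM LDN193189 for the first two days.

The evidence does not pin down two hours exactly. For your line, run 2, 12 and 24 hours side by side and let the day 3 marker counts decide.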